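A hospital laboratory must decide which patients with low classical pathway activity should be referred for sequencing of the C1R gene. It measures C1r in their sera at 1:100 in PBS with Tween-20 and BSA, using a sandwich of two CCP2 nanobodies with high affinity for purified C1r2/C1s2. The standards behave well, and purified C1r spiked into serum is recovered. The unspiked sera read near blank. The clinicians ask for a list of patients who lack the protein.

Almost all C1r in serum is held in calcium-dependent C1, where these nanobodies probably cannot reach it.

**Question 1. Can the referral list be drawn from these readings?**

No, because normal serum could also read blank. Tight binding to tetramer does not establish access once C1q is present, and hundredfold dilution cannot be trusted to dismantle C1. A spike may be recovered while the patient's own protein stays hidden.

**Question 2. How should the measurement be repeated?**

Add 5 mM EDTA to the calcium-free diluent to dissociate C1. Use it for the 1:100 dilution, all further dilutions and the standards. Incubate on the capture plate for two hours at 37 °C before washing and detection. Keep EDTA out of aliquots intended for activity testing.

**Question 3. When would a low result support referral?**

It becomes credible once healthy control serum reads clearly positive, its dilution-corrected values agree, and extra EDTA adds no signal. Depleted serum lacking C1r and purified C1s should both stay near blank. These checks matter because the treatment has little validation, and complete recovery is unproven.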